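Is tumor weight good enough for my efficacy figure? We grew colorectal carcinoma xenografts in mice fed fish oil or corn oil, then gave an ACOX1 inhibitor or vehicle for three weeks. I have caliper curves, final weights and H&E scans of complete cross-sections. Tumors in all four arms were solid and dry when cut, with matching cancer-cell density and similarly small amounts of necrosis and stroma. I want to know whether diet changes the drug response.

Best answer: Yes, use the weights. Size can mislead when treatment changes what a tumor contains. On fish oil, ACOX1 inhibition can remove cancer cells while fluid, necrosis and possibly stroma preserve the bulk, and efficacy must then rest on non-necrotic, pan-keratin-positive cells across whole sections. Your tumors have the same composition in every arm, so weight tracks cancer burden fairly. Fit log weight against diet, drug and their interaction, with one value per mouse. Report the drug-to-vehicle ratio and its confidence interval for each diet, alongside your growth curves.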